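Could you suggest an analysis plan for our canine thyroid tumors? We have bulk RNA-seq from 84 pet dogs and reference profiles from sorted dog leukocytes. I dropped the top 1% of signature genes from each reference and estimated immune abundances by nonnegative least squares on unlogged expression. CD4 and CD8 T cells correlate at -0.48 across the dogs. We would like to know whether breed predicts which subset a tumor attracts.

Hold off on breed until you have tested that inverse relationship. Squared error gives a tenfold residual a hundredfold influence, so one enormously expressed gene can steer the shared T cell signal toward whichever reference fits it better. That subset rises and the other drops. Your trimming would miss a gene that is moderate in leukocytes but extreme in thyroid tumors.

Since your correlation is at or below -0.3, proceed as follows.

1. In each dog's tumor, identify the highest-expressed gene still in the signature.
2. Pool those genes and delete them all from every tumor and the references.
3. Refit and recalculate the CD4–CD8 Pearson correlation.
4. Repeat until it exceeds -0.3, then compare breeds using the new estimates.

Report the deleted genes and both correlations, and confirm that few genes went and subset markers survived. If the markers run out or the anticorrelation stays, analyze total T cells.

The cutoff is a rule of thumb, and crossing it proves nothing about accuracy. Stain some tumors for both subsets, and retain the inverse relationship if staining confirms it.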